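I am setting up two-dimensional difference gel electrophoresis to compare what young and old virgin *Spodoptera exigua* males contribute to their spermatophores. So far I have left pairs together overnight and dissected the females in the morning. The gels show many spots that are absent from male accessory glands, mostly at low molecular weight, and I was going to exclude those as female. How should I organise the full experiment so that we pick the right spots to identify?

Change the collection before running more gels. A male of this species will complete his spermatophore even if his mate is taken away five minutes after they join, so you can obtain it with very little female contact.

Your overnight samples mix male proteins, female secretions and hours of breakdown, and any of these could differ between age groups. The small spots cannot simply be called female. They may be fragments made by the male's own proteases, or products of other parts of his tract.

1. Set up virgin pairs after lights-off, using females of one age, and watch for the moment of coupling.
2. Allow five minutes, gently part the moths, and move the male to a clean cup.
3. Leave him to finish. Completion time and success rate are not established, so try a few males of each age first. Note when growth ceases, and check the bulb, neck and filling against freshly formed natural spermatophores.
4. Take only complete, undamaged specimens with clean forceps. Record failures by age, because unequal losses could bias the comparison.
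5. Snap-freeze at the same short interval after completion, and extract with protease inhibitors compatible with your dyes. Cleavage can proceed without the female, so uneven delays could mimic an age effect.
6. Label independent samples from both ages with Cy3 and Cy5, swapping dyes between replicates, and put a pooled Cy2 standard on every gel.
7. Run reference gels of virgin male accessory glands, virgin tracts of both sexes and spermatophores dissected straight after mating.
8. Identify changing spots with a search that permits semi-tryptic peptides, and check whether small spots belong to larger gland proteins.

Support for this collection method comes from immunoblots of a single protein. Your reference gels are therefore needed to check for female carryover and to see how closely external spermatophores resemble natural ones.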